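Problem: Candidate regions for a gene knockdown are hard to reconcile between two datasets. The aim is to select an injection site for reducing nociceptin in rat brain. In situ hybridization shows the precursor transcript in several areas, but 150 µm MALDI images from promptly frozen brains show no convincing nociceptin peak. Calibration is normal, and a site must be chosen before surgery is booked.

Ion images record whatever peptidases leave behind. These enzymes survive freezing and probably reactivate as sections thaw, so a blank map cannot exclude a site.

Collect new brains and, within a minute of decapitation, start conductive heat stabilization at 95 °C on the structure-preserving program. Heat through to the core before freezing. This stops the enzymes permanently, can uncover nociceptin and strengthens many intact peptide signals severalfold. The slight tissue damage is acceptable at this resolution. Gains vary regionally, so verify detection in a pilot, then choose your site from the stabilized maps.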